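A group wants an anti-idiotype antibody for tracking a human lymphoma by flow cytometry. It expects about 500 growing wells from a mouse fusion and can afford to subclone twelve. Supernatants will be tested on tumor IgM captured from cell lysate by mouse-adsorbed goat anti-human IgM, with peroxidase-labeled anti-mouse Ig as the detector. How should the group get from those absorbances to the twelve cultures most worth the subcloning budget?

**Question 1. Why would funding the twelve highest readings be a poor choice?**

In this format, IgM-secreting hybridomas score positive whether or not they bind the tumor protein. Adsorbing the capture serum on mouse Ig does not prevent it, nor does adsorbing the conjugate on human IgM. A ranking by absorbance could therefore spend much of the budget on cultures whose only distinction is their antibody class. The serum may still recognize mouse IgM, or the IgM may stick to other things in the well, but the selection procedure is the same either way.

**Question 2. What should be measured before any places are assigned?**

First, put irrelevant mouse IgM and irrelevant mouse IgG through the whole assay at concentrations typical of supernatants, both with and without lysate. Color from the IgM reveals the problem, whereas an IgG control alone would miss it.

If the IgM reads positive, test the supernatants in parallel with protein G-HRP. Coat those plates with F(ab')2 anti-human IgM, since protein G would bind an intact goat IgG coat. This assay sees neither human nor mouse IgM, so every IgM clone loses its signal, including any that really binds. Keep the anti-mouse Ig plates too, because they cover the mouse subclasses better.

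Finally, isotype the hits and retest each without lysate.

**Question 3. Which cultures should get the twelve places?**

An IgG culture that is positive in both assays and needs lysate is a candidate. A culture positive only with anti-mouse Ig must await its isotype, since it could contain either IgM or an IgG that protein G detects weakly. If it proves to be a lysate-dependent IgG, it is a candidate too. An IgM culture earns no place on its absorbance alone.

Test the candidates against unrelated human IgM, and subclone up to twelve that recognize only the tumor protein.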